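Weak daily rhythms in Arabidopsis seedlings might be hastily blamed on a faulty clock gene. Yet normal seedlings give weaker, later rhythms in darkness if they have first spent extra days in small assay wells. The cause is unknown.

Similarly, empty agar wells might suggest that a cancer line cannot form colonies, when earlier days in low serum have, unexplainedly, suppressed it. Each assay partly reports what came before.

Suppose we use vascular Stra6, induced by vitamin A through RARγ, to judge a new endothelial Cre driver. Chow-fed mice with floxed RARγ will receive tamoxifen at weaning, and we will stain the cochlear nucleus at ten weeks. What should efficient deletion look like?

The parts line up as follows.

- Days in wells or low serum match early life on vitamin A-rich chow.
- Rhythms and colony counts match Stra6 staining.
- The wrongly blamed gene or cell line matches the driver.

The direction is particular to Stra6: expect only moderate loss, probably because earlier protein survives. A good driver could be discarded, or the receptor judged unnecessary.

For near-complete loss, deletion must come before induction. Withhold vitamin A from embryonic day 14, checking pup health. At four weeks, give knockouts and Cre-negative littermates three daily 2 mg tamoxifen doses. Feed 14,000 IU/kg from five weeks to bring control staining back, collect at six, and check recombination directly before rejecting the driver.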